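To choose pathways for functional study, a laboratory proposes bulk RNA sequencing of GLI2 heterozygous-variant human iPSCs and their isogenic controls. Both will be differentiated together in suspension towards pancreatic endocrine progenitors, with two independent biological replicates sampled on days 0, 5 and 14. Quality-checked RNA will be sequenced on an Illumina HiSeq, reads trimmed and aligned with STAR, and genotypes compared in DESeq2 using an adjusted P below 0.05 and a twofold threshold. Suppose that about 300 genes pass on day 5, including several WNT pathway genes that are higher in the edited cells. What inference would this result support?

Imagine that you follow up WNT and it leads nowhere, although the RNA quality, alignments and replicate agreement all looked fine. One explanation would be that run or pipeline variation produced the list. Two replicates estimate each gene's variance poorly, but DESeq2 shares information across genes, both genotypes are differentiated together, and you require a twofold change as well as adjusted significance. Shared run effects and a common pipeline are unlikely to generate 300 genotype differences. The main cost of the small design is missing subtler changes.

The step that replicate agreement cannot see is the derivation of the edited line. If both replicates come from one clone, an acquired change or a different propensity to differentiate would repeat faithfully and look like a GLI2 effect. This is a real possibility with iPSCs, although the isogenic background removes the much larger variation between donors, and crosstalk between GLI and WNT makes the finding plausible. Your day 0 samples will help expose pre-existing differences, while stage markers on days 5 and 14 will show whether the edited cells are simply lagging. This limits how firmly you can attribute the change to the variant, but it is not enough to undermine choosing a pathway to test.

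The result would support the inference that the edited cells have an altered day 5 expression programme, with WNT signalling a reasonable candidate for functional study. Check that WNT genes are over-represented against the expressed background, and look at which ones rise, because ligands, antagonists and targets such as AXIN2 imply different things about pathway activity. It would not yet show that GLI2 regulates them directly or that WNT causes a differentiation defect. I would go ahead, confirm the change in an independent or corrected clone, measure signalling activity, and test whether modulating the implicated WNT branch around day 5 changes endocrine progenitor yield.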